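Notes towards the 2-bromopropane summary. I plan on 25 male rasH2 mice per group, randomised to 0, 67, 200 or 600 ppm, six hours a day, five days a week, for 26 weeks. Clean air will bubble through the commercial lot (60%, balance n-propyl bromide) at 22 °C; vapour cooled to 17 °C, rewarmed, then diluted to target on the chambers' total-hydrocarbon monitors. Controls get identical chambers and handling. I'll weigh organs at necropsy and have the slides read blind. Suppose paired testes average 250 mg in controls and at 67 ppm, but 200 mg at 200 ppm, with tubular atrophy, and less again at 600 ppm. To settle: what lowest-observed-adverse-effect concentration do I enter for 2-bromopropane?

My first inclination is to take 200 ppm, since a 20% fall in testis weight with tubular atrophy is clearly adverse and worsens at the next level. But what is that 200 ppm measuring? A total-hydrocarbon monitor responds to both bromopropane isomers, with similar sensitivity, and 40% of this lot is n-propyl bromide.

Could vapour generation remove it? 2-Bromopropane boils at about 59 °C and n-propyl bromide at about 71 °C, so bubbling enriches the former only modestly. Cooling to 17 °C condenses some vapour but provides little separation. As a rough estimate, the initial vapour would be 70% 2-bromopropane, with that share falling as the reservoir is depleted. A reading of 200 ppm would then represent something like 120–145 ppm of 2-bromopropane and 55–80 ppm of its isomer.

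Could I simply correct the concentration? That would require the other component to contribute nothing to the injury. But n-propyl bromide is itself a male reproductive toxicant, and tens of ppm for 26 weeks is not an exposure I can dismiss in mice. 2-Bromopropane is a well-established testicular toxicant and may well cause most of the damage, but testis weight and atrophy cannot apportion it. If it were absent altogether, the monitors could still read 200 ppm, and I could not assume normal testes. Clean-air controls do not resolve that.

I would enter no substance-specific LOAEC for 2-bromopropane from this design. The supportable entry is a testicular LOAEC of 200 ppm total vapour from the 60:40 commercial mixture, with 67 ppm as the NOAEC if its histology is also normal. To obtain the value for 2-bromopropane itself, I would switch to a lot of at least 99% purity before starting and verify the chamber composition by gas chromatography.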